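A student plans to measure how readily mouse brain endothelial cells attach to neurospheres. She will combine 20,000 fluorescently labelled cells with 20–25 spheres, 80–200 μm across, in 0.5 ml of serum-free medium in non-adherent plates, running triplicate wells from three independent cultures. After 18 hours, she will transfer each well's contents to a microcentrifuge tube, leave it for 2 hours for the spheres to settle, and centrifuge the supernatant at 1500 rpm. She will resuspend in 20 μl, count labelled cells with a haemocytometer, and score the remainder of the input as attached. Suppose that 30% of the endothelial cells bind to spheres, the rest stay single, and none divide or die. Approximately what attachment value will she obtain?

Because attachment is scored by subtraction, every free cell that misses the haemocytometer counts as attached. Ideally she would recover 14,000 cells and report 30%, but a systematic loss would give a wrong value with beautifully consistent triplicates.

Working backwards, she could lose some cells when aspirating above a tiny pellet. Losing a tenth would raise the result to 37%, which matters but is modest beside the preceding step.

That step assumes single cells remain suspended for two hours. By Stokes' law, a cell 12–15 μm across and about 0.05 g/ml denser than the medium sinks at roughly 15–20 mm per hour. Half a millilitre in a microcentrifuge tube is only about 15–20 mm deep. Even at half that speed, most free cells would reach the bottom alongside the spheres, leaving very few in the supernatant.

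She will therefore probably obtain roughly 90–100% attachment, despite the true 30%. For example, recovering 1,000 cells would give 95%. The spheres need only about three to five minutes to settle, so she should shorten the wait accordingly, or collect them on a rinsed 40 μm strainer and count the flow-through. She should also process endothelial cells without spheres identically and use their recovery as the baseline. Under the current protocol, that control would itself appear almost completely attached.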